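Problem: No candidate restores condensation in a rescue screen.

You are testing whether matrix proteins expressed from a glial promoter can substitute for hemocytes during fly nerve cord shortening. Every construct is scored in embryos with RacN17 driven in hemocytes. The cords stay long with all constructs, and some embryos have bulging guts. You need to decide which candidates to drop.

Likely cause: The background asks each construct to overcome extra damage as well as replace hemocytes. RacN17 holds the cells in the head, where their collagen IV continues to accumulate. Guts herniate, cords deform, and shortening fails more severely than when hemocytes are missing altogether. A useful substitute could therefore look inactive.

Remedy: Keep all candidates until you have retested them in embryos without hemocytes.

1. Move the constructs into a serpent background that produces no hemocytes.
2. Confirm by staining at stages 13–14 and later that none remain, particularly in the head.
3. Film normal siblings and depleted embryos with and without each construct at matched ages. Record herniation and cord damage, and evaluate those embryos separately.
4. Calculate S as the decrease in length divided by initial length. Rank candidates by [S(depleted with construct) − S(depleted)]/[S(control) − S(depleted)].

Caution: Do not rescale the old scores, because the evidence is too slight to provide a conversion. To test the diagnosis, coexpress dominant-negative collagen IV with RacN17, keeping UAS transgene numbers equal between groups. Expect only partial relief.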